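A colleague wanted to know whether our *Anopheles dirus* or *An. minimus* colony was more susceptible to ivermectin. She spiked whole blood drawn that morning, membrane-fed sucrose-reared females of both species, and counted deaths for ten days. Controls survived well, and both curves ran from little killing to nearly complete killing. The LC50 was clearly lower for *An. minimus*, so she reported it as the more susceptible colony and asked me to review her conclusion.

Her conclusion stands. Such comparisons become misleading when plasma replaces blood, because at equal ivermectin concentrations plasma kills fewer *An. dirus* but more *An. minimus*. That would exaggerate the gap, and no shared correction could repair it. She fed fresh whole blood, so this bias is absent. Her sucrose diet also excludes the rise in the *An. dirus* LC50 that comes with prolonged multivitamin feeding. She should report both LC50s as fitted, with their confidence intervals and control mortality, and keep her ranking of the two colonies.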